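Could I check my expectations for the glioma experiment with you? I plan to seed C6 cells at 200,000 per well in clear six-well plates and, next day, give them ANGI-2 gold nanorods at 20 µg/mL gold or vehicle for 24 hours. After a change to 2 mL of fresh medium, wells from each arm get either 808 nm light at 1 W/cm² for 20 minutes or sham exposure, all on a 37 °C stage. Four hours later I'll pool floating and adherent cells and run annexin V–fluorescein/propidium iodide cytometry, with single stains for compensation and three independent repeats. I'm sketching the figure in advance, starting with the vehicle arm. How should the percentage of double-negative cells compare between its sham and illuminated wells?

I'll imagine the illuminated vehicle wells giving a misleading result despite clean shams and good compensation, and ask what could have caused it. Heating by the beam itself comes to mind first, because the stage reports its own temperature and not the medium's.

Water absorbs roughly 2% of 808 nm light per centimetre, and 2 mL makes a layer about 2 mm deep. That deposits around 4 mW/cm², enough for 5–6 °C over 20 minutes if no heat escaped. A thin layer on a regulated stage loses heat throughout, so my rough estimate is 1–2 °C. Appreciable killing in that time would need about 43 °C or more. Clear polystyrene, phenol red and the cells absorb very little at this wavelength, so direct photodamage is also unlikely. A dark stage surface could absorb the transmitted beam and warm the well, which a probe in a medium-only well would quickly reveal.

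I'd therefore draw the two vehicle bars at essentially the same height, both high, at roughly 90–95% double-negative for a healthy, gently harvested culture. Any difference should be within the scatter between repeats, since without nanorods there is too little absorption to cause meaningful death.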